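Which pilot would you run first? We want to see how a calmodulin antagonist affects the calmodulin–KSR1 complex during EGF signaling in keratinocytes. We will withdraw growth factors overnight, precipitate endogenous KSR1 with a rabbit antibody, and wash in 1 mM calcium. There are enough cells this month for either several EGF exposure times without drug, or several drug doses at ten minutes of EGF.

Best answer: You have two treatments acting on one interaction, and the effect of the second can only be read against that of the first. Signals break up complexes as well as assembling them. Where a signal breaks one up, a compound that interferes can appear to be a glue.

Your dose series would use cells exposed to EGF for ten minutes as its reference. If their complex has already gone, the band could grow with dose, and you couldn't tell whether the drug had created binding or merely saved it.

There is good reason to suspect this. In fibroblasts with excess KSR1, EGF removes essentially all the bound calmodulin from one minute through at least ten. The antagonist CGS9343B leaves resting binding alone but prevents that loss, so treated cells yield more complex, even after a long immunoprecipitation. That evidence is narrow, and endogenous KSR1 in keratinocytes needs its own check.

So run the EGF series, at 0, 1, 5 and 10 minutes, with calcium in the lysis buffer as well as the washes. Normalize calmodulin to recovered KSR1, note which way it moves, and pick a time when the movement is over. When you have more cells, test vehicle and antagonist both at rest and at that time, in three or more independent cultures. If release is being blocked, the resting samples should match, and only the vehicle cells should lose their complex on stimulation.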